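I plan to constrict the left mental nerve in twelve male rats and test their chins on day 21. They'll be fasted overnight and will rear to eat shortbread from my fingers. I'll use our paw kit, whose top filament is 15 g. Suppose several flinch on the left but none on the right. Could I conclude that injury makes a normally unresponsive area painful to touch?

You would be making an all-or-none claim from a test strength established elsewhere. When two thresholds straddle the strongest input, even a modest difference looks absolute. Biochemists encounter this with proteasomes, the cell's protein shredders. An inhibitor dose calibrated on one subtype only partly blocks another, whose remaining activity is then mistaken for that of a resistant kind.

Your right side would be misclassified similarly. Chin thresholds during hand feeding average 16–32 g, so silence at 15 g is ordinary, and an occasional flinch needn't be abnormal.

There is also something you couldn't deduce from thresholds alone. After constriction, the uninjured side's threshold can roughly double within three weeks while the injured side stays put. Pain suppression by reward is one untested explanation, and the evidence is limited. You could therefore report pain on a side that never changed.

Train the rats for about twelve days to eat without snatching, and use a series from 1.6 to 40 g. Record three preoperative baselines per side, add shams, and keep fasting and rewards constant. Claim hypersensitivity only if the left threshold falls relative to both its baseline and the shams.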